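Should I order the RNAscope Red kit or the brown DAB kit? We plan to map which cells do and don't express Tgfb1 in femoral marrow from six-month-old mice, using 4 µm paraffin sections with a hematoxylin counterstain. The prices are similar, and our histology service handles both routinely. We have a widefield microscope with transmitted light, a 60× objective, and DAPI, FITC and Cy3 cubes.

The words that matter are "and don't". You want to establish absence in a crowded specimen where the label and its surroundings both absorb light. Whenever signal and background are seen by the same means, a heavy background can swallow a small signal while sparing a large one. Something widespread then appears to belong to a select few.

In marrow, those few are the megakaryocytes, which are big and express Tgfb1 strongly. Most other cells have only a thin rim of cytoplasm around a dark nucleus, pressed against more dark nuclei. With transmitted light alone, you would put many expressing cells in your "don't" column. You need a label that can also be read another way.

Order Red, and use your Cy3 cube. Red dots are obscured in brightfield marrow too, but this particular precipitate is fluorescent, whereas DAB gives you no such second view. Capture each field in brightfield and Cy3, overlay the pair, and draw cell outlines from the first while counting dots in the second. Leave dots on shared borders unassigned. A sensible starting threshold is one that fewer than 1% of cells pass on a dapB section imaged identically. Reserve "not detected" for cells below that fluorescence threshold, in tissue where a positive-control probe shows that the RNA survived.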